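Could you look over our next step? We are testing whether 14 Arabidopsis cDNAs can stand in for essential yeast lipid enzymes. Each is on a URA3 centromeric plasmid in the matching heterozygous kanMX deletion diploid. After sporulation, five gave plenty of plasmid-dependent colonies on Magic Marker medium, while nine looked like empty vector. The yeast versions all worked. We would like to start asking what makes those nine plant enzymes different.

Your nine negatives rest on plating alone, and the yeast controls show only that strong rescue is visible. Background colonies can hide weak rescue, and plating may miss about a third of working genes, sometimes even native ones. That estimate is thin, comes from fungal genes, and varies among labs, so check it by recording plating and dissection separately.

Dissect tetrads for all nine, with empty-vector and native controls, on nonselective medium. Wait a week, then replica-plate onto G418, 5-FOA, and uracil dropout. Look for third or fourth survivors, however small. A rescued spore resists G418, grows without uracil, and dies on 5-FOA. Begin with twenty tetrads and continue until you have about fifteen Ura+, G418-sensitive spores, which implies that a similar number of deletion spores received the plasmid.

Recurring rescue means complementation, which is partial if colonies are consistently smaller than with the yeast gene. Call a negative only if none appear and the native control rescues. If either control misbehaves, leave the gene unresolved. Even firm negatives could reflect expression, targeting, or codon usage.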